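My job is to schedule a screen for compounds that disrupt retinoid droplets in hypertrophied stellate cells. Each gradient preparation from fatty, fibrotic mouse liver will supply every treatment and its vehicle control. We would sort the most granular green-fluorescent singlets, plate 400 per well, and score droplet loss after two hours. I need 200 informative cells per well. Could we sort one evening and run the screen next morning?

Variation between mice is the obvious worry, but every preparation supplies all treatments and its own control. Less obvious is that we pick cells at the limit of an indirect readout and assume that they start in good order. If deteriorated cells also sit at that limit, selection concentrates them, and any waiting may use up what little margin remains.

That applies here, because the highest-scatter green cells mostly come off the sorter already opaque and lacking discrete droplets. They are probably damaged, though I can't say by what. Perhaps 100 of my 400 would start intact, and the opaque share grows in culture. By morning, control wells would largely resemble the outcome I am screening for, and active compounds could look inert.

I'll schedule sorting and screening for the same day, and give the gate a side-scatter ceiling. The first part of the booking goes to displaying scatter linearly, preferably off the 561 nm laser, and test-sorting medium and high bands. I'll score 100–200 cells from each by phase contrast and fluorescence, set the ceiling where opaque cells begin to prevail, and collect the medium band. With only about half intact, 400 per well leaves no margin, so I'll sort 600, plus an allowance for measured losses. I'll image before dosing and follow only cells that begin with distinct droplets.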